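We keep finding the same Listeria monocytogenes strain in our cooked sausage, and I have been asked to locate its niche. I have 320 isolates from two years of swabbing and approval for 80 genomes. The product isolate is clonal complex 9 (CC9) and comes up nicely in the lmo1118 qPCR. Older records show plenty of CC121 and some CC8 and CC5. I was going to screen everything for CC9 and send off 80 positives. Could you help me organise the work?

Change one thing before you start: keep each negative until you can show that it belongs to another CC. Near-identical members of a CC9 clone can differ in whether they carry lmo1118, probably because neighbouring insertion sequences delete it. Your product isolate can amplify while its relatives in the niche do not. The assay may miss almost none or a substantial minority. Evidence for heavy loss is narrow, so measure it at your site.

1. Search any CC9 genomes you already have for the marker, and rank your other CCs by frequency.

2. Calibrate each assay on known positives and negatives at consistent DNA input, such as 5–15 ng per reaction. Put the cycle threshold cutoff just above the early cluster of true positives. Signals from the wrong CC can slip under a published cutoff, so leave intermediate values unassigned.

3. Screen all 320 for CC9 and keep the positives.

4. Test negatives for CC121, then take those remaining through CC8 and CC5. Remove only clear positives. This will narrow the field less if many unexpected CCs are present.

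5. Confirm that the leftovers are L. monocytogenes and reserve genomes for them. Any matches lacking the marker should be concentrated here.

6. Use a few places to verify excluded isolates, and spread the rest over CC9 positives from different rooms and months. If 80 is too few, sample both candidate groups and list the unsequenced ones as unresolved.

7. Call matches by genome-wide distance to the sausage isolate, whatever the qPCR said.

Afterwards, estimate the share of CC9 missed as Uf/(P + Uf). P is your number of marker positives, U is the number unassigned, and f is the CC9 fraction among sequenced unassigned isolates. To tell deletion from PCR failure, look for lmo1118 in the missed isolates' raw reads, since the region can assemble badly.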